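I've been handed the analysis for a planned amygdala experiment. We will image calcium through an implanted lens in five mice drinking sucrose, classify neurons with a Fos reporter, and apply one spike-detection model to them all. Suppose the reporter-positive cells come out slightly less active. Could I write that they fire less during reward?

I'd be ranking populations on a score that something besides activity can raise, and the population with more of that something gets a head start. In button-pressing games meant to measure coordination, pairs who simply hurry often win, because fast reactions are naturally alike.

Bright individual spikes could give my negative cells that unearned lead, and I would report suppression where there was none.

In CA1 slices, Fos-induced cells produce smaller transients per spike despite similar kinetics, so even equal inferred rates there hint at greater or differently patterned firing. Whether the amygdala follows suit is unknown. I'll call a deficit ambiguous until we image known spike trains in patched cells of both classes, add realistic noise, and compare the fraction that our model recovers from each.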